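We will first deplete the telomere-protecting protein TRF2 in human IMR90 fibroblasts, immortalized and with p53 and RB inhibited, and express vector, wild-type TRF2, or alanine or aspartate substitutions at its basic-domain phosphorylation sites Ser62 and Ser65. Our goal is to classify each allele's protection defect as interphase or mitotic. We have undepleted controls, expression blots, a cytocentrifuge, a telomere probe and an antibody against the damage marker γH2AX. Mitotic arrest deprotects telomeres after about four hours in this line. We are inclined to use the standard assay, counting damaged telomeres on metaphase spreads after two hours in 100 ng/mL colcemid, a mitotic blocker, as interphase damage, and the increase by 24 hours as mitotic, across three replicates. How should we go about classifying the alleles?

Unequal expression could make one allele look weaker than another, but your blots and wild-type rescue address that. Damaged cells might also arrest before reaching metaphase and escape counting, although inhibiting p53 and RB largely removes that filter. Neither concern would make me change the assay.

The meaning of the two-hour sample is less secure. Cells enter mitosis throughout the colcemid treatment, so those on the slide have been arrested for anywhere from minutes to two hours. Calling their damage interphase damage assumes that none arose during that wait. The four-hour delay supports this when TRF2 is normal, but the delay itself depends on TRF2. During arrest, Aurora B signaling promotes the opening of the protective telomere loops that TRF2 maintains. With less TRF2, or with substitutions in the basic domain that stabilizes those loops, they may open much sooner. An aspartate allele could behave as though part of the mitotic signal had already arrived, and γH2AX forms within minutes of an end being exposed.

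An allele that protects perfectly in interphase could therefore show many damaged telomeres at two hours. Subtracting that inflated baseline from the 24-hour count would then shrink its apparent mitotic defect, so you could get both halves of the classification wrong. Undepleted controls would retain their normal delay and give no warning, and replicates would repeat the error. I think this is a substantial risk, though I cannot be sure which alleles it would affect.

Classify interphase protection directly, by scoring γH2AX at telomeres in interphase nuclei from cultures given no colcemid. Keep your two-hour and 24-hour spreads, but compare them with cytocentrifuged metaphases collected without colcemid. Relative to wild-type rescue, call excess damage in both untreated nuclei and untreated metaphases an interphase defect, and excess accumulation during arrest a mitotic defect, allowing an allele to have both. An allele with quiet nuclei but damaged two-hour spreads belongs in the mitotic class.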